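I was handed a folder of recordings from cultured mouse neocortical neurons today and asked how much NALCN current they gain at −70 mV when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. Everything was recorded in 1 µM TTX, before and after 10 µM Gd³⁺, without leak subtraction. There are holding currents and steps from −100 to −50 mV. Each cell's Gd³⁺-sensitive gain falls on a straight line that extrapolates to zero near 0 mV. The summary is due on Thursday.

Can I trust the subtraction at rest? It fails when low divalents also bring in a voltage-dependent outward current that Gd³⁺ blocks. That current offsets NALCN, bends the difference curve and pulls its reversal far below 0 mV. With curves like that, I would have to scale the −100 mV value by 0.7 and accept a rough answer that could still be too low.

These curves are straight through −50 mV, though, and they point to NALCN's own reversal potential. Nothing appreciable is opposing the inward current at rest, so the direct measurement is adequate.

For each cell, I will take the holding currents at −70 mV and calculate [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. Then I will plot the individual values and give their mean and confidence interval, with a sentence describing the linear voltage relationship. I will call the result a Gd³⁺-sensitive gain consistent with NALCN, since proving the channel's identity would take a knockout or knockdown. The files already hold everything I need for Thursday.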